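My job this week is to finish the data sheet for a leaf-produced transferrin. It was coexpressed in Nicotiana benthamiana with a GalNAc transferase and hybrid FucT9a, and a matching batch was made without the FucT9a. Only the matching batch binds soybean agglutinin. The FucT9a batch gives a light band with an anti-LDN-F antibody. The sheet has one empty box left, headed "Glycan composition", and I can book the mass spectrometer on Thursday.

Results like these arise because the lectin needs exposed GalNAc. Fucosylating LDN suppresses binding, but an antenna ending in fucosylated GlcNAc has no GalNAc to bind in the first place. FucT9a can produce both, so the light antibody band makes me suspect limited LDN-F. Whether the GalNAc is never added or later removed is unsettled.

For Thursday I will cleave glycans from both batches with PNGase A and attach anthranilic acid. Half of each gets β-N-acetylglucosaminidase together with β-N-acetylhexosaminidase, and all portions get negative-mode spectra. The matching batch will tell me whether digestion finished.

Given a core carrying xylose and fucose, I am looking for resistant peaks at 1657 for fucosylated GlcNAc and 1860 for single LDN-F. Anything persisting at 1714 should be LDN-F lacking core fucose. Each intensity over the digested sample's total glycan intensity gives a rough share. I cannot borrow a ratio, since the available evidence covers just one carrier.

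Any fucosylated GlcNAc gets its own line, with a warning that fucose-recognizing receptors might bind it. If the spectra fail, the box gets a qualitative description only.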